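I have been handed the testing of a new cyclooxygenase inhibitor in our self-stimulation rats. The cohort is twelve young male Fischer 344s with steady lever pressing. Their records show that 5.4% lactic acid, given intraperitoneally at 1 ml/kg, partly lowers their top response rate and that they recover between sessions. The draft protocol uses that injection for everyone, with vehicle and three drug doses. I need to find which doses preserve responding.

First I should confirm that one concentration gives this whole cohort a partial, recoverable depression. The records show that it does.

I would hesitate if the cohort included both sexes. Despite matching baselines, Fischer females can be about as depressed by 1.8% as males are by 5.4%, and the stronger solution may nearly eliminate their responding without recovery in a fortnight. That rests on little evidence, and other labs report mixed findings, so any future females would need their own ascending pilot. These twelve are all male, which leaves nothing to match. I will keep the protocol.

I'll fit sigmoids and require maximal rate (Rmax) and half-maximal frequency (EF50) to hold within 15% of their means across five sessions. Then I'll counterbalance vehicle, the three doses and a ketoprofen control (3 mg/kg subcutaneously, 30 minutes before acid), checking return to original baseline each time. I'll compare the fall in Rmax and rise in log EF50 across treatments within rats, and report efficacy against 5.4% acid in males.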